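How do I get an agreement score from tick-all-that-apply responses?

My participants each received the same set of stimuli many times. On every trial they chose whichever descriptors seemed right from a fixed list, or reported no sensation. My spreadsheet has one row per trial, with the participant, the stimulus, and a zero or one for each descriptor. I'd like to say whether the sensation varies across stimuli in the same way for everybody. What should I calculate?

Work out how far apart the stimuli are within each participant's own answers, then correlate those distances across participants.

It is tempting to correlate descriptor proportions directly. But if one participant moves from "knocking" to "whirring" just where another moves from "throbbing" to "fizzing," their correlation will be poor despite the matching transition. Removing descriptor baselines won't rescue it, since different descriptors still carry the change. Distances ignore which ones carry it.

1. Drop the no-sensation trials. Give each participant a table of selection proportions, with stimuli as rows and descriptors as columns.
2. Run a separate PCA on each table, centering without standardizing, and keep components explaining 95% of the variance. This barely alters the distances.
3. For each stimulus pair, calculate d(a,b) = √Σₖ(scoreₐₖ − scoreᵦₖ)², summing over components.
4. Divide each matrix by its largest entry. If a participant has several matrices, average them afterward.
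5. Extract the n(n−1)/2 entries above the diagonal for your n stimuli. The diagonal zeros would inflate agreement.
6. Compute Pearson's r for every two participants and average. Report the descriptor correlation too, as a measure of common vocabulary.

For a confidence interval, jackknife participants, because the pairs aren't independent. For chance agreement, repeatedly shuffle each person's stimulus labels, moving rows and columns together. To gauge noise, correlate distances from random halves of a person's trials and estimate reliability as 2r/(1+r).

Plot the matrices as well. If stimuli form two obvious groups, recalculate within each, as that split could account for everything. Regress distances on stimulus parameter differences to see whether intensity alone explains them.

A high score means people find the same stimuli relatively alike, though their sensations could still differ. The evidence for this method is thin, and subtle stimuli may show less benefit. You can check your distances against direct ratings of how different each pair feels.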